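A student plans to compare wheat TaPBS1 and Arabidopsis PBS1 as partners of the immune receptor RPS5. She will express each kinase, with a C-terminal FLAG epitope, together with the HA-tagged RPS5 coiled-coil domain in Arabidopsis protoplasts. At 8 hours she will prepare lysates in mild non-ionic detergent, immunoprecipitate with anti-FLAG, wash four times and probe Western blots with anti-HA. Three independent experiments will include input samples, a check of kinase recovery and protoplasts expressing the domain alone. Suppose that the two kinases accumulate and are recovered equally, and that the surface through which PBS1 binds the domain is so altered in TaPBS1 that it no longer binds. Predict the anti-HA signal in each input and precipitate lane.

Let's ride along with the HA-tagged coiled-coil domain. It is made over eight hours and goes largely to the plasma membrane, where PBS1 also sits, both being held by lipid anchors. No AvrPphB is present to cleave the kinase, and we have expressed only a fragment of the receptor, so we expect intact partners in living cells. Our domain binds PBS1, while beside TaPBS1 it finds nothing to hold.

Then the detergent arrives. Could the domain stay with TaPBS1 simply because they share a scrap of membrane? The beads-only background seen with the domain alone would not reveal that. However, it would take substantial unsolubilized membrane surviving clarification and four washes to rival direct binding. In an ordinarily cleared detergent lysate, we would expect a faint trace at most.

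Next our domain waits on the beads and is washed, and each time it lets go of PBS1 it may be lost. To erase the result, nearly all of it would have to leave. Cold, mild buffer generally preserves enough of such a complex to detect, and this pair is an established association, so losses should only weaken the band. Boiling finally separates the partners, but by then the selection has been made.

We therefore predict an anti-HA band of similar intensity in all three inputs: PBS1, TaPBS1 and domain alone. Among the precipitates, only the PBS1 lane should show a clear band at the domain's size. The TaPBS1 lane should be blank or at the domain-alone background, despite equal anti-FLAG signals for the two kinases.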